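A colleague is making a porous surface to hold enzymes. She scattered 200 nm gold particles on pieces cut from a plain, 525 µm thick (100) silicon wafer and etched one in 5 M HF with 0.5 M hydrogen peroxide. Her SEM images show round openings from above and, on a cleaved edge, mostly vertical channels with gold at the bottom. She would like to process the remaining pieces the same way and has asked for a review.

Her bath is a reasonable choice, and she should go ahead.

An HF-rich recipe can mislead when the silicon is a film only 12–18 nm thick on buried oxide. There, at around 0.15 M peroxide, large gold particles move sideways and cut long, narrow slits, probably because the oxide blocks the way down while oxidant remains abundant. Round pores in such films call for about 20 mM peroxide in concentrated HF.

Her pieces, however, are solid silicon 525 µm thick. Each particle has more silicon beneath it throughout the etch and never meets an oxide floor. The ordinary bulk guideline applies, and her cross section agrees with it. Cutting the peroxide to the thin-film level would mainly slow her etch.

She can finish the batch as follows.

1. Confirm the molar ratio ρ = [HF]/([HF] + [H2O2]). Hers is 5/5.5, or about 0.91, above the value of 0.7 generally used for straight pores in bulk silicon.
2. Clean the pieces and deposit the gold as before, keeping the particles well separated.
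3. Prepare fresh etchant at the same concentrations in HF-compatible plastic. Work in a fume hood with full HF protection and calcium gluconate at hand, since skin contact can be fatal.
4. Etch for the same time and at the same temperature as the first piece, then rinse thoroughly and dry.
5. Image one piece from above and in cross section. Openings should be roughly as wide as the particles, and a few wandering channels are normal.
6. If the enzymes need deeper channels, lengthen the etch and inspect another cleaved edge.

Nothing in her substrate or her images calls for a different recipe.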